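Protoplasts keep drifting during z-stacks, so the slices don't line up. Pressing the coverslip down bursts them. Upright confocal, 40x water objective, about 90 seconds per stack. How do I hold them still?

Stick them down with poly-L-lysine. Cover a coverslip with 0.01% solution for 15 minutes, rinse and dry. Let the protoplasts settle on it for 10 to 15 minutes in their usual osmotic buffer without BSA, then gently invert it onto a buffer-filled chamber.

Make the chamber from double-sided tape or an imaging spacer about 120 µm deep, so the glass can't crush them. Seal the edges with silicone grease, because evaporation drives currents, and wait five minutes before scanning.

If they still move, embed them in 0.5 to 1% low-melting agarose made in the same buffer and cooled to about 30°C, keeping them close to the coverslip.

Cropping to one cell and scanning bidirectionally will shorten the stack. StackReg in Fiji can correct small residual shifts, though not rolling.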